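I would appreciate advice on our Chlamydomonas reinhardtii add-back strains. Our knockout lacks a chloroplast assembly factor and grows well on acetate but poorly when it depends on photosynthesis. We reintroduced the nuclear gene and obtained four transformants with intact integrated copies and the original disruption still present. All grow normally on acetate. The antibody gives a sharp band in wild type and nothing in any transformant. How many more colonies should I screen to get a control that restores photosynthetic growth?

You may already have your control, so test these transformants before screening more. An assembly factor can act repeatedly, and a small amount may support much of normal growth. Your sharp band shows that the antibody detects the wild-type amount. It does not show that the antibody detects the smallest amount that works. Screening for bands could therefore reject strains that grow perfectly well.

1. Decide eligibility from the DNA and general health. Exclude transformants with a damaged insert, an intact native gene, or poor growth on acetate. Your four all qualify despite their empty lanes.
2. Pick three before seeing any photosynthetic growth data, and report all three. This prevents you from choosing whichever gives the answer you hoped for.
3. Wash the cells and inoculate acetate-free medium at similar densities, alongside wild type and the knockout under the same light. Run at least three independent experiments.
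4. Divide each cell count by its starting value, and compare fold changes at a preselected time while wild type is still growing.
5. Calculate rescue as (add-back − knockout)/(wild type − knockout). Zero is knockout-like growth and one is full restoration. Estimate uncertainty from the spread between experiments, and accept strains that reliably beat the knockout and approach wild type.
6. Describe expression separately. Run serial dilutions of wild-type extract to estimate the detection limit, and take long exposures with the knockout alongside to distinguish faint signal from background. Sample cells from the assay conditions too, since expression on acetate may differ.

The minimum requirement for your factor is unknown, and Chlamydomonas can silence transgenes, so some strains may truly fail. Let a failed growth test be your reason to screen further. If growth returns, claim that alone until you have measured assembly of the relevant complex directly.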